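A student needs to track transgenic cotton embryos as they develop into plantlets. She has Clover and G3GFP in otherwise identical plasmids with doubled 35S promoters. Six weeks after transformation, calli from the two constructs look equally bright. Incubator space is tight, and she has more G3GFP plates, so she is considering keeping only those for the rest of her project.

1. Most people would first compare the calli and keep either bright set. Why is that insufficient?

Variants can diverge during somatic embryogenesis. G3GFP turns pale while Clover stays bright, so she should favor Clover.

2. Would pale embryos show that the promoter is inactive?

No. Doubled 35S can give strong signal in four-month somatic embryos, so she should suspect the variant first.

3. How can she check?

She should image several lines of each as callus and stage-matched embryos, fixing settings and subtracting empty-vector background. A consistently falling G3GFP-to-Clover ratio implicates the variant.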